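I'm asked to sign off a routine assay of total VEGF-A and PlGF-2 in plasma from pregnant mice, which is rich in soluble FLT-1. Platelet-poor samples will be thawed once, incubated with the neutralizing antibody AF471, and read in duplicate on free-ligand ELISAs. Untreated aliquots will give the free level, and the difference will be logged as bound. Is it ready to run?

VEGF-A leaking from platelets is the familiar hazard, and platelet-poor plasma takes care of it.

Calling a reading "total" assumes that the pretreatment liberates everything. Whatever stays on a carrier goes uncounted, and recovery of one analyte says little about another.

Our pretreatment is AF471, which takes mouse VEGF-A off immobilized FLT-1 with no detectable release of PlGF-2. That difference is unexplained and may not carry over to plasma. If it does, our PlGF-2 total will be too low and we'll record almost none as bound.

So I won't sign yet. Neutralizing antibodies can release ligands selectively despite overlapping sites, and each ligand needs its own test on preformed complexes. I'll ask for receptor-coated wells preloaded at 2 ng/ml for two hours, followed by six hours with AF471 or isotype at constant ligand, and then measurement of what survives washing. Only near-complete removal would make "total" plausible. Otherwise we need a validated displacer or a direct assay of that complex.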